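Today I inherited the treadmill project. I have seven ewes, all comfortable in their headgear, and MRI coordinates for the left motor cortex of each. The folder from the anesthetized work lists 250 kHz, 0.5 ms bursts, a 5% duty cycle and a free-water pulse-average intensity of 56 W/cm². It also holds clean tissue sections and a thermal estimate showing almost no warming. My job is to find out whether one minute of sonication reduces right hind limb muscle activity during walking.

With skull transmission near 0.26, I get 14.6 W/cm² in situ, or about 0.73 W/cm² averaged over time. That sounds mild, but nothing in the folder tells me what a conscious ewe will accept. Most could toss their heads at this level, however familiar the headgear is, and I would be recording their disturbance. They might feel it in the scalp, though that is unproven and need not mean pain.

My first session therefore goes to dose finding. I will give each ewe roughly ten seconds of sonication, turn it down if she reacts, and retest until she ignores it. I should plan on about 5 W/cm² in situ, which is 19 in free water. That estimate has little evidence behind it, and an occasional ewe may need far less.

Each ewe's final value will also be her off-target dose. I will randomize those sessions with on-target and no-ultrasound ones, filming them to exclude stray movements. Then I will compare bilateral rectified electromyography with baseline in 30-second segments, looking for a small, reversible right-sided drop confined to on-target sessions.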